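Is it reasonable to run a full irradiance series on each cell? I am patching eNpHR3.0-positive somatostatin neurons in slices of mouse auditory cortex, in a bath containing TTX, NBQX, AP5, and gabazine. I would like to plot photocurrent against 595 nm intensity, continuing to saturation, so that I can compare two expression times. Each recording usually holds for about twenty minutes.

Yes, run the whole series. Bright calibration is a concern when you silence interneurons in an active cortical network and then want to measure its normal sensory responses. There, losing inhibition can destabilize recurrent excitation and may leave persistent bursting, although that risk is unquantified and findings differ across labs.

Your bath blocks spikes and fast synaptic transmission. There is no recurrent activity to release, and your measurement is a pump current in a single cell. Stopping at a dim setting would simply cost you the plateau you need.

Measure irradiance at the sample, clamp every cell at the same voltage, and deliver pulses of equal length with enough darkness between them for recovery. Subtract the pre-pulse holding current, measure peak and steady-state photocurrent, and divide by capacitance to allow for cell size. Then fit a saturating curve and compare the maximum and half-saturating intensity between expression times. As in any patch experiment, monitor access resistance and repeat an early pulse at the end to check for rundown.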